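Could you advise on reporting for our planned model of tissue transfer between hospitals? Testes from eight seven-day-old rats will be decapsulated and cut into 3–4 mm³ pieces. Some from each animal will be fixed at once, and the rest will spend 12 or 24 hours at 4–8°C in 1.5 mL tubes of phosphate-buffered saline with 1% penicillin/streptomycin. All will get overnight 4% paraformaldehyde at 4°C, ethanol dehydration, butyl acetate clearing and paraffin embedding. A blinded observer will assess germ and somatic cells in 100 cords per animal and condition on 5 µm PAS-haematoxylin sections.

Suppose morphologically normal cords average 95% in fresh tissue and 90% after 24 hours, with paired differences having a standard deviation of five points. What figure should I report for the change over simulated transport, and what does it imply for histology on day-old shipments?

The animal is your experimental unit, so you have eight paired differences. Their mean is a fall of five percentage points, with a standard error of 5/√8, or about 1.8. Using t = 2.36 for seven degrees of freedom gives a 95% confidence interval of about 0.8 to 9.2 points.

Might nutrient-free saline starve the cells and distort that figure? At 4–8°C, metabolic demand is a small fraction of normal, so a day without nutrients should do little to the structure of such small pieces. Any injury that the cold saline does cause is also part of the transport effect you set out to measure, and is already counted against identically processed fresh tissue.

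Report that normal cords fell from 95% to 90% over 24 hours in saline at 4–8°C, a mean decrease of five percentage points (95% CI 0.8 to 9.2; n = 8). In this rat model, day-old shipments show a small, detectable loss of morphology and remain well suited to routine histology.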